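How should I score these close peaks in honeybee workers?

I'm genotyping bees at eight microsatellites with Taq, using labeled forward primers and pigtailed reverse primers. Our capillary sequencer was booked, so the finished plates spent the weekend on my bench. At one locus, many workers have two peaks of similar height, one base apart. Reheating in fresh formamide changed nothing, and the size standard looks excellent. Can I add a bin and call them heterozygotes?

Best answer: That could invent an allele and turn homozygotes into heterozygotes. Leftover Taq can put a second untemplated base on an already A-tailed fragment. A warm weekend can be enough for the longer peak to rival or even replace the real one, and a fridge only slows the process. Your reheating argues against secondary structure, but it cannot take a base off.

Redo several bees and inject some product straight away. Freeze half of the rest at −20°C and leave half out for a weekend. For each, divide the height of the longer peak by the sum of both heights. If that fraction climbs only on the bench, score from fresh PCRs. Recheck your single peaks too, since they might be fully converted.

From now on, freeze plates directly off the cycler. Adding three volumes of formamide or about 3 mM final EDTA at that point also works.

Your pigtails may be contributing, because pushing adenylation can push the second addition too. Try untailed primers, less Taq or a shorter final extension, while watching for incomplete tailing. This is thinly documented and varies by assay, so trust your own check.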